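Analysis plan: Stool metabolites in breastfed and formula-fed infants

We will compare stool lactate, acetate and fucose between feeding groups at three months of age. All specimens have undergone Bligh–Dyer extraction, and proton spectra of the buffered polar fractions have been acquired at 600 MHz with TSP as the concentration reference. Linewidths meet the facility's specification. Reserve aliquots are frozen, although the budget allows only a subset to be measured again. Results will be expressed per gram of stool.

Background will be assessed before any concentration is calculated. Extraction can leave broad resonances beneath sharp peaks, adding mean background height times window width to each integral. If this term varies with feeding, it could create a false group difference that normalization would not remove.

1. We will overlay the spectra at equal scale, inspect 1–5 ppm for fanning, and compare between-peak intensities across groups. Flat, consistent spectra will be integrated without further correction.
2. If background is present, matched reserves from both groups will be ultrafiltered and remeasured, since filtering all samples is unaffordable. The 3 kDa filters will receive ten rinses to remove glycerol. Samples will be spun at 14,000 × g for 30 minutes at 4 °C.
3. For each candidate width W, we will set n = W/(Hz per point) and transform every phased, unfiltered spectrum y into z(i) = y(i) − min[y(i−n), …, y(i+n)]. After confirming that the first sixteenth of z contains no signals, we will subtract its mean throughout.
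4. Candidates will begin at 175 Hz and extend in both directions, because a setting for rat feces at 700 MHz may not transfer. The width that best matches the ultrafiltered baselines without eroding peaks will be fixed for both groups before metabolite testing.
5. We will mask the water region, allowing for its widening, confirm that fanning has gone, and reintegrate. Raw minus corrected integrals will estimate the bias.
6. A feeding difference will be accepted only if it persists at neighboring widths and appears in the filtered subset. Filtered and unfiltered measurements will not be pooled.

Evidence for this correction is sparse and supports baseline consistency rather than accuracy, so all three metabolites will be checked by standard addition. Our report will note that subtraction cannot recover partitioning or drying losses, or repair protein-broadened TSP.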